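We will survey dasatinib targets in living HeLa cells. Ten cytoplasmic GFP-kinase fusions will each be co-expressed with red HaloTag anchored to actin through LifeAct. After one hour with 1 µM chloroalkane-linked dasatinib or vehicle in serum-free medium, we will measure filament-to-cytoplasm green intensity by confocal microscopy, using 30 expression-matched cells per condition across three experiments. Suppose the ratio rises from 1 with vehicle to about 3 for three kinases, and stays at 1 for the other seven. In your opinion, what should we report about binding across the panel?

My first thought is whether GFP itself could stick to the anchored drug or to actin, since that would look like kinase binding. It would have to triple the ratio for three fusions while doing nothing for seven others carrying the same tag at matched expression. Those seven effectively control for the tag, and the vehicle ratios of 1 exclude appreciable pre-existing filament enrichment. I can set that aside.

Next I ask what recruitment assays depend on. They work best with soluble proteins that can diffuse to the anchor and accommodate a tethered ligand. A kinase held in a membrane or confined to the nucleus could bind drug without moving. These fusions are cytoplasmic, however, and actin is accessible from that compartment. A freely diffusing protein crosses a cell in roughly seconds to a minute, so an hour is ample. I see no reason to expect widespread failure, and the three positives show that the conjugate enters and the anchor works. An individual kinase could still bind too weakly, or be hindered by the tether, which limits how I word a negative.

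I would report that three of the ten kinases engage anchored dasatinib in living HeLa cells, giving about threefold filament enrichment, while seven show no detectable recruitment at 1 µM after one hour. I would not treat the ratios as affinities or claim that the seven cannot bind free dasatinib. Competition with free drug would be a useful confirmation of the three hits.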